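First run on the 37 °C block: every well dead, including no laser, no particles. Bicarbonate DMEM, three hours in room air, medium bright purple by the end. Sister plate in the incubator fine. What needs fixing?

The pH needs fixing. Bicarbonate DMEM loses CO2 in room air, and bright purple means it probably exceeded pH 8, enough to explain the deaths.

1. Switch to Leibovitz's L-15 or bicarbonate-free DMEM with 20 to 25 mM HEPES, at pH 7.4 and with your usual serum. Adding HEPES to ordinary DMEM only slows the drift, so supply humidified 5% CO2 if you must keep that medium.
2. Limit evaporation by keeping the lid on and filling spare wells with PBS.
3. Check a dummy well with a probe, in case the block runs hot.

Before using particles, leave a cells-only plate on the block for three hours, return it to normal medium in the incubator, and compare it with a sister plate next morning.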